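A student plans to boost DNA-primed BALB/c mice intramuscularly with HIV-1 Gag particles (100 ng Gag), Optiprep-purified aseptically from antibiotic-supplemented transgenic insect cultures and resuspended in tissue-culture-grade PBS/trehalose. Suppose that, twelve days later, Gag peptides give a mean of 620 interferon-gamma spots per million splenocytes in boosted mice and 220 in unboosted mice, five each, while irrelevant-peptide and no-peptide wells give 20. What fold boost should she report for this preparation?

Let's start with what each count contains. Both groups have a Gag-specific response sitting on a background of 20 spots. That background is additive, so it doesn't cancel in a ratio. Dividing 620 by 220 gives 2.8, whereas subtracting it first leaves 600 and 200. The correction is small, but we should make it.

Next we ask what the boosted mice received besides Gag. Endotoxin could act as an adjuvant, and since the unboosted mice receive no preparation, its effect wouldn't cancel either. To explain much of an extra 400 spots, though, it would have to be present at an active dose. We have antibiotic-supplemented insect cultures, aseptic gradient purification and tissue-culture-grade buffer, with no bacterial production step for the particles. These don't guarantee zero endotoxin, but they leave no obvious substantial source. The irrelevant-peptide and no-peptide wells also stay at 20, which argues against general activation, although it can't exclude adjuvant help for Gag-specific cells.

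We might also wonder about insect membrane components or packaged RNA, which could help the particles stimulate immunity. These are part of the preparation she is testing, and the readout uses Gag peptides, so responses to insect proteins won't be counted. Their contribution would matter if she claimed an effect of pure Gag protein, but it doesn't invalidate a measurement of what this preparation does.

So we calculate (620 − 20)/(220 − 20) and get 3.0. She should report a threefold boost in background-subtracted, Gag-specific interferon-gamma spots over DNA priming alone, twelve days after the 100 ng dose, corresponding to 400 additional spots per million splenocytes.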